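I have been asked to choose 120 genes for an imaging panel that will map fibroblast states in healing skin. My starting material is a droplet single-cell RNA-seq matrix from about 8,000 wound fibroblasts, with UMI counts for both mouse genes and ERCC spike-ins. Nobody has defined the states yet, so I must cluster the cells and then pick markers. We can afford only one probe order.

The panel depends on the clusters, and those depend on which genes I call variable. So the noise baseline comes first.

My reflex is to fit variance = μ + φμ² to the ERCCs, with μ the mean count. But spike-ins in droplets can fluctuate much more than endogenous genes, whose technical noise is almost Poisson after allowing for depth. An unwarranted φ of 0.1 doubles the baseline at ten UMIs per cell, which could cost me well-expressed markers. Fitting the fibroblast genes would count the states themselves as noise, and raw counts would add depth variation too. I will calculate the baseline instead.

1. I delete the ERCC rows, then sum each cell's counts to get N_i, across n cells.
2. I turn each gene's counts k_i into unlogged fractions, X_i = k_i/N_i.
3. I take the pooled mean, M = Σk_i/ΣN_i.
4. I compute V = ΣN_i(X_i − M)²/(n − 1). My baseline is V = M, and my score is V/M.
5. I repeatedly draw counts from Poisson(N_i × M) and rescore them. I choose a cutoff where the average number of simulated genes passing is at most 5% of the real number passing.
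6. I check that abundant candidates also clear roughly 1 + 0.01μ, allowing for slight residual noise, especially above about 0.1% of total counts.
7. I cluster on passing genes with substantial ratios, then choose 120 markers that separate the clusters.

This baseline rests on a handful of controls, and other groups' findings vary, so I will inspect a log-log plot of V against M before clustering. Faint genes should sit near the diagonal. Neither high ERCCs nor an excess growing with expression warrants refitting. A uniform RNA control would test the line directly, though it cannot reveal uneven lysis. Since excess variance might therefore still be technical, I will stain for a few markers before we order.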